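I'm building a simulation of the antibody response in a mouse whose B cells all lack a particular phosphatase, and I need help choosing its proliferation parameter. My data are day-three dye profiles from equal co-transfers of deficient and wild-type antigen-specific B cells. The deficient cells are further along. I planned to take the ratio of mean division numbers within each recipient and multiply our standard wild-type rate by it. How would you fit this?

Hold off on that multiplier, because its denominator may have moved. If deficient cells suppress their partners, your simulation will turn a wild-type slowdown into faster mutant growth, in an animal that has no wild-type B cells to suppress.

First, repeat the transfer beside an equally large group receiving wild-type littermate cells plus reference cells. Use one reference preparation for both groups, with matching allotypes, ratio, dose and immunization.

Next, calculate mean division number separately for all four populations. Estimate deficient minus littermate, then reference with deficient partners minus reference with littermate partners. Obtain intervals from mouse-level values, blocking by experiment. Treat the reference as stable only if the second interval rules out a meaningful part of your gap. Normalizing your ratio to the control ratio won't do, since any reference slowdown remains in it. These shifts are documented for just one B cell receptor, so don't borrow a correction factor.

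Finally, transfer each genotype unmixed, because even a real mutant gain may require wild-type competitors. Those groups are closest to the animal you are simulating, so fit your parameter from them.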